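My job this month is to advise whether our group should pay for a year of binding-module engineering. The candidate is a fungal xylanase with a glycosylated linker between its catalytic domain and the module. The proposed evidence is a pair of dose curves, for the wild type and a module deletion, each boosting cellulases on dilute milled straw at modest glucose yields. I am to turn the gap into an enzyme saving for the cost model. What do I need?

I should request a third curve, for the catalytic domain without its linker, before costing anything. A leftover linker can weaken the deletion enough to inflate the apparent dose advantage some fourfold. Other groups' results are mixed, so I need to see whether ours suffers.

Could a cheap xylan assay settle it? No, the penalty doesn't appear there, which is what I'd expect if the leading explanation, stray binding to straw, is right. Melting curves won't expose it either, though I need them to set a temperature well below where any construct unfolds.

So I'll ask for all three proteins from one host, titrated per mole on our straw in replicate. I'll read off the dose D at several matched glucose yields and carry the errors forward. D(domain alone)/D(wild type) is the net advantage of module plus linker. D(deletion)/D(domain alone) is the extra factor that the original proposal would fold in.

Neither control necessarily isolates the module itself. I'll hold my advice until the third curve is in, and cost both baselines if they differ.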